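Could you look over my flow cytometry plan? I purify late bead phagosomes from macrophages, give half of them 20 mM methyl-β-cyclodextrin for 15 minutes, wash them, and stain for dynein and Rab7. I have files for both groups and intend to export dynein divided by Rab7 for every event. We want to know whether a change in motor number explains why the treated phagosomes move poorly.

That ratio could show a doubling that never happened. Cholesterol extraction strips about half the Rab7, while dynein stays attached, giving 1/0.5 = 2. Flotillin drops similarly, so it is no substitute.

Gate single beads by scatter, subtract background, and report each channel's median separately. Each event already represents one organelle. Laboratories disagree about retention, so let those medians establish yours.

Then trace dynein around individual phagosomes by confocal microscopy. An unchanged mean with a smaller standard deviation suggests dispersed clusters, which can impair transport with every motor still present.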